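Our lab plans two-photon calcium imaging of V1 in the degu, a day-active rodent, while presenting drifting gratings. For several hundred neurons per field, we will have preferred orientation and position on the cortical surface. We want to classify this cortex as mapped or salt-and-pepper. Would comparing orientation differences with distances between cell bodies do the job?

It would. Replotting at receptive-field centers matters when a model grid is offered as cortex, since standard topographic ICA loses its domains in that view. You are classifying imaged tissue, and the distinction you want is defined on the cortical surface.

Select reliably tuned neurons and plot pairwise orientation difference, from 0° to 90°, against cortical distance. Compare this with repeated shuffles of preferences within each field, checking consistency across animals. Call the cortex mapped if preferences form smoothly varying patches, and salt-and-pepper if they are intermingled near shuffle levels.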